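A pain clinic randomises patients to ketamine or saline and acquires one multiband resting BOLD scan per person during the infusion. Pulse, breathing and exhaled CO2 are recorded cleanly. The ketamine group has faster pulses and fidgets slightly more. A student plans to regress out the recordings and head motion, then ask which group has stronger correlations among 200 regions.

The faster pulses and fidgeting matter most, because they mean that noise differs with treatment.

Question 1. Why might the student's plan mislead?

Answer. Regression can leave spatially structured artefacts that pass for connectivity. Ketamine may appear mainly to raise correlations after physiological or tissue regression, yet mainly to lower them once spatial independent component analysis (ICA) removes noise.

Question 2. What should the student run?

Answer. Identify noise components in each scan, verifying labels in both groups. Remove them jointly with 24 motion terms and the physiological regressors, which address global noise. Repeat using motion plus each of three sets: recordings, white matter and cerebrospinal fluid, and noise components. Compare atanh(r) between groups under each pipeline, controlling the false discovery rate, and list higher, lower and overlapping connections.

Question 3. If the direction flips, how should it be judged?

Answer. Give the tissue model phase-randomised versions of the component and physiological regressors, each with an absolute correlation below 0.1 with its original. These use up degrees of freedom without targeting noise. If they fail to produce the flip, regressor count does not explain it. Present the ICA result first and the others beside it, since there is no ground truth and ICA may also take neural signal.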